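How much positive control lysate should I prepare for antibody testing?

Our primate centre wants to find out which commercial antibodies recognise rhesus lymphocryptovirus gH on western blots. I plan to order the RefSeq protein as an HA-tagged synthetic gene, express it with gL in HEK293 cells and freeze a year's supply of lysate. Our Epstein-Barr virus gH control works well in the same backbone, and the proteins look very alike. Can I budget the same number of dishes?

Change the sequence before you budget anything. The RefSeq version of that protein expresses severely worse than the resequenced version, so expect far less signal than your existing control gives. It contains a probable assembly error around residue 614 that adds one residue and changes several neighbours, including a cysteine. The reading frame survives, which is why the overall alignment looks reassuring. Growing more dishes would leave you judging antibodies against a defective antigen.

Get the long-read sequence of the same strain. The submission behind RefSeq will not do, as it is the same data. Line up both translations with several other gH proteins, examine each mismatch, and order the version backed by the independent reads and the conserved cysteine.

Next, run a small pilot with gL beside your existing control. Blot serial dilutions from equal total protein, probe the tag, and scale your batch from unsaturated, normalised bands. There is no established fold change to borrow, and the corrected gene need not match the human virus gene in yield.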